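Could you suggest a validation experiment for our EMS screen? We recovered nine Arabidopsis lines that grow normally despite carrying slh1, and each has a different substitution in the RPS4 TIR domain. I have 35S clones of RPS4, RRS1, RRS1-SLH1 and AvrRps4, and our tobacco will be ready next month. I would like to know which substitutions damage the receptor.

Build each substitution into both full-length RPS4 and its autoactive TIR fragment, residues 1–250 with C-terminal GFP. The overexpressed receptor pair can kill tissue despite a TIR defect, whichever trigger you use.

Infiltrate each fragment alone, beside the wild-type fragment and GFP, and score death at about three days. Test each full-length mutant with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Immunoblot both formats before collapse.

Reproducibly reduced death in either format, with normal accumulation, means impairment. Only variants active in both are candidate passengers. Check those, and any fragment-only failures, by crosses.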